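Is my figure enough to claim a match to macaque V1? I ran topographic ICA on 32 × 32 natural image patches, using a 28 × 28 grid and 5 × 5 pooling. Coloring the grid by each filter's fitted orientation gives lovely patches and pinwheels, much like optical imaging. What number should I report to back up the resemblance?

Any number taken from that figure would overstate the match. Your grid represents cortex only if it is smoothly retinotopic, and topographic ICA manages that only locally. A vertical patch and a distant horizontal patch can be looking at the same pixels.

Redraw the figure with every unit at its fitted receptive-field center in the image, using cyclic colors and no smoothing. Leave out Gabor fits whose mean absolute error exceeds 12.5% of the filter's range. Expect salt and pepper.

For your number, divide orientation into four equal ranges, then five, then six. Histogram each class's M centers in B ≈ M equal bins and compute D = Σ p log(pB), where p is a bin's share and empty bins add zero. Report its percentile among 10,000 sets of M uniform random points in the same region.

An ordinary percentile means no detectable domains, and the bottom 5% means more even spacing than chance. Both count against your claim. A high value could just reflect crowded centers, so check it by shuffling orientations among the fixed positions.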